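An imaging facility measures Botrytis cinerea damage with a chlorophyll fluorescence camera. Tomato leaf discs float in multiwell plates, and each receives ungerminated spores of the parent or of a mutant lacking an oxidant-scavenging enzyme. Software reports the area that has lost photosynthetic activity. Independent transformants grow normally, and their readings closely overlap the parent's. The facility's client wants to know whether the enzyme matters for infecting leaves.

**1. Do precise, overlapping readings show that the enzyme is unnecessary?**

They show this only for these discs. Detached tomato tissue can mask detoxification defects seen on attached leaves of other hosts, and a better camera cannot detect a difference that the tissue does not produce.

**2. How should the experiment change?**

Image all strains in parallel on the discs and on attached bean, Nicotiana benthamiana and Arabidopsis, over three runs. Subtract droplet area, normalise to the parent within host and run, and record lesion frequency. Fit strain, host and strain × host, accounting for run and plant. Report effects by host if the interaction is supported. Evidence on why hosts differ is thin, so include attached tomato to check the effect of cutting.

**3. What would connect a defect to host oxidants?**

Compare normal and RBOHD activation-impaired Arabidopsis. Because the parent may also improve, calculate R = (mutant/parent on impaired plants) / (mutant/parent on normal plants). A confidence interval above one indicates preferential rescue, although recovery will probably be incomplete.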